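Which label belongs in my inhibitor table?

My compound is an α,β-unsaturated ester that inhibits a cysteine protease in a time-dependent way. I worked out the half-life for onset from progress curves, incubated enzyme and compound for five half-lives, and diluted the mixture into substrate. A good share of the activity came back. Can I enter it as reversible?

Not yet. Your half-life describes how quickly the enzyme becomes inhibited, including complexes that can still come apart. With a mild Michael acceptor, the irreversible step may take hours longer.

Repeat the dilution after both 1 and 12 hours of preincubation, provided enzyme and compound last that long. Each time, calculate R = final rate / rate of a vehicle control aged just as long. If R holds at a substantial value, enter "reversible over 12 hours". If it slides towards zero, tentatively enter "slow irreversible". Your present result leaves the mechanism open.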